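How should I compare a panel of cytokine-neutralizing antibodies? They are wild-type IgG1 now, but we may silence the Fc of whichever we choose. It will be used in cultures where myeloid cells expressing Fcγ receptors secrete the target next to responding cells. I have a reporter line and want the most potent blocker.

The usual first move is premixing antibody with cytokine, but that can hide a cost of silencing. Anti-IL-23 Fc variants that match when premixed differ about tenfold, favoring wild type, alongside CD64-positive THP-1 producers. Your system might do likewise.

Titrate matched wild-type and silenced pairs in both producer-reporter co-culture and conditioned medium, with the same reporter, one plate per pair and an isotype control. Reach both plateaus, because either IC50 may shift. If only co-culture separates them, rank there in your final Fc format. Otherwise, rank by premixing.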